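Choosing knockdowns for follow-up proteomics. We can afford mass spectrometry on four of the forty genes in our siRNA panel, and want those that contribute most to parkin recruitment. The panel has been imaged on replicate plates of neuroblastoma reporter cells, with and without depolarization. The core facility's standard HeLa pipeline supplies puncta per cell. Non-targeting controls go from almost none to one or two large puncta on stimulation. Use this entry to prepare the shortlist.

1. Reanalyze the images before ranking genes. A knockdown can remove much of the parkin from a large punctum without eliminating it, so ranking by counts could discard your best candidates. Well-separated controls do not rule this out.
2. Check the outlines and raise the upper size limit if necessary, because the strongest responders may otherwise be lost.
3. For every cell, add up the punctum areas and divide mean punctum fluorescence by mean fluorescence in the rest of the cytoplasm. These values capture shrinking and dimming, and the ratio helps correct for reporter level.
4. Assign empty cells zero area, leave their ratio blank and tabulate their frequency. Otherwise a complete block could vanish from the intensity results.
5. Rank genes by the reductions in area and ratio against stimulated non-targeting wells on the same plate. Favor those that lower both on every replicate, since proteomics is too costly to spend on noise.
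6. Review cell numbers and mitochondrial images before choosing four, because toxicity or altered clustering can mimic reduced recruitment. Check a later time point too, as a knockdown may merely delay it.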